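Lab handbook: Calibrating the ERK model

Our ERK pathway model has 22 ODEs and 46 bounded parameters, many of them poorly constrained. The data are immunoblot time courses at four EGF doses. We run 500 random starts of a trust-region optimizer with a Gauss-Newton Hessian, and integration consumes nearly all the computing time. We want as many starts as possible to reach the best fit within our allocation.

Solve each step in the gradient–Newton plane. Exact full-space steps cost little extra but usually yield fewer successes per gradient evaluation, probably because they follow Hessian errors more closely.

1. Scale gradient g and Hessian approximation B to account for bounds: D = diag(√v), ĝ = Dg and H = DBD + diag(|g|). Here v holds the distances to the bounds that −g points toward.
2. Compute −H⁺ĝ by SVD least squares, because H may be singular.
3. Orthonormalize that direction and ĝ into Q, dropping one if parallel. This confines the step to the plane.
4. Minimize ĝᵀQq + ½qᵀQᵀHQq with ‖q‖ ≤ Δ, the trust radius, since the approximation is only local. Step by DQq.
5. If this crosses a bound, stay feasible by taking the truncated, reflected or constrained gradient step with the best predicted decrease. Reject predicted increases.
6. Pilot both solvers from identical starts, because results differ between labs. Count runs within two negative log-likelihood units of the best pooled fit, and divide by total gradient evaluations. Read both numbers, since early stopping can hide lost successes. Adopt the exact solver if it clearly wins.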